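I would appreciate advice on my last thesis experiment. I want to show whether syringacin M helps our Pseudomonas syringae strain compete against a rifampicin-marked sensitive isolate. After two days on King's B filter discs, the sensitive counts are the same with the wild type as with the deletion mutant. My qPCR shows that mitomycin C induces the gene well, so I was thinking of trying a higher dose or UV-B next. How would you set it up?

Stronger induction is the usual move, but it probably leaves the protein stuck inside your producers. Release it by drying instead. Grow both mixtures on discs for 16 hours, then hold the discs in an empty dish in a sealed chamber with saturated MgCl₂ for 4 hours. Regrow them, unrinsed, on fresh King's B with a 1 mM CaCl₂ overlay at 28°C until hour 48.

Expect log10(sensitive CFU with mutant / sensitive CFU with wild type) to turn positive, while undried controls stay near zero. The evidence is limited to one pairing, so run those controls for yours.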